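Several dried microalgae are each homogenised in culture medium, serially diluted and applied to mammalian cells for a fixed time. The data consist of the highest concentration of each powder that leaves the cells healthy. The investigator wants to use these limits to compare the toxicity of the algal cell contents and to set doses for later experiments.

Harvested algae are wet with growth medium, whose solutes remain after drying. A powder concentration C therefore delivers aC of cell contents and rC of residue, where a and r are mass fractions.

Suppose, for simplicity, that these cause injury independently above concentrations A and R. The observed limit is then min(A/a, R/r), whereas the desired quantity is A/a. Dilution preserves the ratio of the components and cannot separate them. Residue also varies between powders, so equally mild algae can appear orders of magnitude apart.

Recovering A/a requires reducing r. A centrifuge can do this only while the contents are enclosed in cells that sediment. Hence washing must precede disruption.

Suspend powder gently at 10% w/v in isotonic medium, pellet slowly, decant and repeat. Restore the volume, homogenise cold, and titrate beside unwashed extract. Dose at about half the washed limit.

Two assumptions need checking. To establish that r fell sufficiently, test the washes at powder-equivalent doses and continue until the last is harmless. To establish that a held steady, compare protein and pigment between fractions. Neither check identifies the residue, so salts remain a hypothesis.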